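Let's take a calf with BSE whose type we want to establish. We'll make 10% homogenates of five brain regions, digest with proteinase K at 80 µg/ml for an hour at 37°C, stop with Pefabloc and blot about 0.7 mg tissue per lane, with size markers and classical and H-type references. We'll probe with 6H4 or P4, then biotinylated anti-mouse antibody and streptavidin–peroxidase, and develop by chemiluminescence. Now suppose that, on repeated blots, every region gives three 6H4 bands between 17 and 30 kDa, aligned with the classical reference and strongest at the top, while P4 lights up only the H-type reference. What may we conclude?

Our film records peroxidase, so we should ask whether anything besides prion protein could recruit it. Streptavidin binds endogenous biotinylated carboxylases, but these run at roughly 70 kDa and above and should be largely digested. Their fragments, or anything binding the secondary antibody, would have to mimic all three reference bands and would also appear with P4, which uses the same detection reagents. Those sample lanes are blank, so we can dismiss that.

Could normal prion protein survive? This digestion should destroy it, leaving blank lanes in an unaffected brain. Undigested protein would extend to about 35 kDa and should react with P4.

Could we be missing an atypical type? H-type runs higher and retains the P4 epitope, and our reference shows that P4 works. L-type is also P4-negative, but its unglycosylated band runs slightly lower and its diglycosylated band does not dominate. The size difference is subtle, so the consistently strongest top band is our better evidence against it.

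We may conclude that the animal has protease-resistant prion protein of the classical, C-type BSE pattern in all five regions, with no evidence of H- or L-type. The blot establishes the molecular type, though not the source of infection.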